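CD107a appears on a T cell's surface when it releases its killing granules. Against normal cells, this marker can rise while the cytokine TNFα barely moves, probably because cytokine production needs more stimulation. Screening by TNFα alone can therefore pass a self-reactive receptor.

Likewise, an inactive relative of cathepsin B can regain protein-cutting activity after repair of its catalytic site, yet escape labelling by the usual probe, possibly through altered binding. Each test imposes a hurdle that real activity needn't clear.

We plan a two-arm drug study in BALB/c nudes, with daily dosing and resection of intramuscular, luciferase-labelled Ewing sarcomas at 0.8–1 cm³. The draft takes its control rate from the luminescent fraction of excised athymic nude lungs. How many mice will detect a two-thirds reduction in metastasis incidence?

Here metastasis is the activity, and reaching visible size is the hurdle. If neither arm clears it, an effective drug looks useless at any sample size.

BALB/c nudes can give no luminescent lungs despite roughly 60% histological incidence, with lesions smaller than in athymic nudes, probably from slower growth. This isn't consistent between laboratories, so verify it before ordering:

1. Pilot ten untreated mice, imaging and then fixing all lungs.
2. Make evenly spaced H&E sections the primary endpoint.
3. Provisionally allow 23 evaluable mice per arm for 60% versus 20% (80% power, two-sided 5% significance).
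4. Recalculate from the pilot's histological incidence.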